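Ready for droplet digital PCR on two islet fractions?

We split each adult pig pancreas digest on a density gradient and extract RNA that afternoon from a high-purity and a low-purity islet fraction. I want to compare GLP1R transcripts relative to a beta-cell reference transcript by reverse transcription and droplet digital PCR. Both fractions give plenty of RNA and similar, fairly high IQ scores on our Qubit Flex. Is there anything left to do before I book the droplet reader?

Yes, run both fractions on a TapeStation or Bioanalyzer before reverse transcription. That matters more than anything else here, because a reassuring IQ can come from RNA that is badly fragmented and barely amplifies. Digital PCR offers no protection, since a transcript broken within your amplicon goes uncounted.

Your low-purity fraction contains more acinar tissue and hence more RNase, so damage may line up with the very comparison you want. In neonatal pig islets, the working assumption for culture days 0 and 1 is degraded RNA, with an RNA integrity number (RIN) of about 2 to 3. I would be equally wary of fresh adult digests.

1. Write down the acinar content of each fraction, and regard both as degraded until they pass.
2. Obtain RIN for every extract. Without an instrument, use a denaturing gel and require distinct, unsmeared 28S and 18S bands.
3. Demand adequate and closely matched integrity within each pair. Customarily, at least 7 is good, 5 to 7 is borderline and less than 5 is poor.
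4. Test that threshold by running ordinary qPCR on equal inputs and graphing raw reference-gene Ct against RIN. Use a gene expressed evenly across cell types. Arriving d cycles late means (1 + E)^d times less usable template, where E is primer efficiency as a fraction. Taking a ratio may not rescue you, because different transcripts suffer different losses.
5. Discard or repeat failures. If all the fresh material fails, consider harvesting after a few days of culture. If same-day material is indispensable, keep amplicons short and present the comparison as exploratory.
6. Publish RIN by fraction and harvest time, with exclusions. Wherever you have only IQ, say integrity was not confirmed.

The case against IQ is still slim, and there is no formula converting it to RIN. To qualify it for your preparations, compare IQ, RIN and reference Ct on identical samples covering excellent to terrible RNA. Agreement on good samples alone tells you nothing about catching bad ones.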